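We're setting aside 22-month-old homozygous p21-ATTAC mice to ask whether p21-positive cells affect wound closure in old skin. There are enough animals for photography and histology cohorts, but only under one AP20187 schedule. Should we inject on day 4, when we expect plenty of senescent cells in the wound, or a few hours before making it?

Test the early window first, by giving 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before wounding. Mouse wound edges can display p21 within 3 hours, and a day 4 injection cannot reveal what cells did before then. In young adult male homozygotes, dosing ahead of injury slows early closure, while waiting until day 3 has no significant effect through day 6.

Even those results differ among labs, so in old skin treat a missed early role as a risk to check, and allow for faster or slower healing. Photograph at wounding and on days 1–3, and use a two-sided comparison.

Keep the histology cohort full-sized, and collect it 24 hours after injection. Stain for p21 protein and tally dermis and epidermis separately, since a partial loss may show only in the dermis. If counts don't fall, review group size, drug, dose, delivery and assay before interpreting the photographs.

Save day 4 for a later question about established wounds, and put these animals on the pre-wounding schedule.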